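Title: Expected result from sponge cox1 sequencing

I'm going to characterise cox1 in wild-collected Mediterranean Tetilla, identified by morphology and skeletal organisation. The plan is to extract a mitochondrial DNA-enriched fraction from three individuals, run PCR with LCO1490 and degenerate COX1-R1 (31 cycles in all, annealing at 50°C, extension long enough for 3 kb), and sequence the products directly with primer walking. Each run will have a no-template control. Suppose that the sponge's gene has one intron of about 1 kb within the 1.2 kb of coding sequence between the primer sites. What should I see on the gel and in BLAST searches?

Follow the template through your protocol. The intron is spliced out of the RNA but stays in the mitochondrial DNA, so the molecule you extract still carries it. In each cycle the polymerase must copy about 2.2 kb between the primers, comfortably within your 3 kb extension allowance.

Your broad primers could also meet DNA from a fungus or another resident at 50°C, which a no-template control would not reveal. To mislead you, though, that template would have to outcompete abundant sponge mitochondrial DNA in all three individuals and then escape recognition. That is unlikely, because primer walking links the intron to its flanking exons, which identify the owner. A shorter, intronless contaminant would show up as an extra band near 1.2 kb.

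You should see one main band at about 2.2 kb from each sponge and an empty control lane. In BLAST, the two coding segments should match demosponge cox1, especially tetillids, with a gap of about 1 kb against intronless relatives. The insert may match other sponge introns, or coral or fungal group I introns, particularly in BLASTX if it encodes a LAGLIDADG endonuclease. A fungal hit confined to the intron would not indicate contamination when the exons on both sides are sponge.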